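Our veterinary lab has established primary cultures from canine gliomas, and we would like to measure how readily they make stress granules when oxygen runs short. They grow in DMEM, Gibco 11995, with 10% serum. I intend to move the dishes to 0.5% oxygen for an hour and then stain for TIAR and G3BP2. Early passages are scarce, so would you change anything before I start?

I would change the medium. Your DMEM contains 1 mM sodium pyruvate, which can suppress hypoxia-induced granules and make responsive tumors look negative. An hour before gassing, rinse and refeed with high-glucose DMEM containing glutamine and your usual serum but no pyruvate. Do likewise for the normoxic dishes. Keep your planned exposure, and fix the moment it ends. This advice rests on sparse evidence from human cells, so try one canine culture first in its usual medium, the new medium, and the new medium with 1 mM pyruvate, with and without hypoxia.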